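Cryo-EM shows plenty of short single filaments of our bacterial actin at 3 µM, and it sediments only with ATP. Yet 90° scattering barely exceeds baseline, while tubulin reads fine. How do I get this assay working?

Your instrument and protein are probably both fine. Microtubules have roughly ten times the mass per length of an actin filament, and very short filaments scatter less still, so a tiny signal at 3 µM is unsurprising. Grids can also concentrate filaments, making them look abundant.

I'd work through these steps.

1. Raise the protein concentration. Compare 5, 10 and 20 µM with 2 mM MgATP against matched ADP controls. A difference that grows with concentration confirms that sensitivity was the problem.

2. Cut the background. Filter buffers, spin the unassembled protein at 100,000 g for 20 minutes, and leave the cuvette in place during additions.

3. Retune from the tubulin settings. Set both wavelengths to 320 to 350 nm, try 5 nm slits, raise the gain short of saturation and integrate for two seconds.

4. Check that you aren't missing the rise. Bacterial actins can assemble within seconds and disassemble as ATP runs out, so record the baseline before adding ATP and mix quickly. If the signal fades, add ATP regeneration.

5. Make the polymers larger. AMP-PNP may give longer filaments, and PEG 8000 may bundle them into stronger scatterers. The amount depends on the protein and salt, so titrate from a few percent towards 18%, stopping once ATP gives a clear plateau while matched ADP and protein-free controls stay low. Both additives alter the assembly you are measuring, so check any critical concentration against PEG-free sedimentation with ATP, and don't treat the rates as native.

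If 20 µM and PEG still give little, use quantitative sedimentation for the critical concentration. For kinetics, try a pyrene or FRET label, checking that the labelled protein still sediments normally.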